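Anyone preparing targeted nanopore libraries would assume that removing phosphates stops unwanted DNA ends from accepting sequencing adapters. Yet those ends probably still join through one strand, and amplified cDNA has so many that useless adapters crowd the pores. A partial block, given enough opportunities, lets a great deal through.

Apply this to the following exercise.

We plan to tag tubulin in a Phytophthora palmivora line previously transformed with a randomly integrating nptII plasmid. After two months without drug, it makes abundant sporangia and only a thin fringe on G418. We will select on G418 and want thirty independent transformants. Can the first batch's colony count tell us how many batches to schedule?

The solution starts from the assumption that a diminished function contributes nothing, which large numbers can overturn. The old marker matches the incompletely disabled ends, and the many protoplasts match their abundance. Untransformed survivors could inflate the count, leaving us with too few batches.

In P. sojae, partial silencing produces many such survivors, but complete silencing permits selection with fresh nptII although the old DNA remains. In this species we must check. Subculture without drug until growth on 50 µg/ml G418 and nptII transcript are both undetectable. Require viable protoplasts without plasmid to give no resistant colonies, then schedule from genotyped transformants.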